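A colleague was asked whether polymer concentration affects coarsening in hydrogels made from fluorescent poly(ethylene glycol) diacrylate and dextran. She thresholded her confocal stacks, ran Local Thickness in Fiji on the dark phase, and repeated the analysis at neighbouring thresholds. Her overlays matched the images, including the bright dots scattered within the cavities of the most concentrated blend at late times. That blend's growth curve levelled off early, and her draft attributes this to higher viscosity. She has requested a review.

The bright dots occur in exactly the samples whose curve levels off. They are likely to be trapped droplets of matrix, and Local Thickness must fit its spheres around them. One speck at the centre of a round cavity roughly halves the largest sphere that fits, with smaller losses for specks near the wall. Her overlays and threshold checks cannot expose this, because the dots really are fluorescent material.

Before invoking viscosity, she should label matrix components in 3D and find those completely surrounded by pore space, reviewing any at the stack border by eye. Filling individual slices would also remove true struts. She should reassign the confirmed islands in duplicate masks, note their volume fraction, and rerun every concentration identically. Porosity should still come from the originals.

Since this repair is largely untested, she should also measure wall-to-wall widths manually in stacks with and without dots. The latter show how far the two methods normally differ. If the plateau vanishes after correction, it reflected the droplets, and the viscosity explanation should be dropped.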